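Dear student,

A dark spot can appear on a yeast colony blot even when the plate contains none of the methanol meant to induce secretion. Probably the promoter runs a little, the membrane stores the product, and staining amplifies it. Whenever a readout gathers signal over time, "nearly off" can pass for "on".

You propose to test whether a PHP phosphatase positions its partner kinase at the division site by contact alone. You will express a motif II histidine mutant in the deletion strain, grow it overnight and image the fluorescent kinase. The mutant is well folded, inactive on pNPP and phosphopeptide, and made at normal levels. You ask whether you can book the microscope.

Your design also assumes a perfect zero, although hours of feeble activity can achieve a great deal. The mutant is your uninduced promoter, and dephosphorylated kinase is the product that may build up. Correct positioning could then be attributed to contact when it really needs catalysis.

Please hold the booking. The evidence is limited to one purified enzyme, but a mutant at this predicted metal-binding histidine can fail both your assays and still rival wild type on the kinase at endpoint. Make the motif III arginine-to-alanine mutant too. Give each two hours with phosphorylated kinase at 37°C, at pH 8 with 1 mM manganese chloride, beside wild-type and no-enzyme controls. Do your imaging with one that leaves the phosphate in place.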